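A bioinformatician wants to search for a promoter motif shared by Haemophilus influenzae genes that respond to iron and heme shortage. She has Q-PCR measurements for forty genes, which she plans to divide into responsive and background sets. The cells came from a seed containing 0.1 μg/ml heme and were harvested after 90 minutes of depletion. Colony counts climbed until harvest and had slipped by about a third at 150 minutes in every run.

The motif depends on the gene sets, which depend on reproducible RNA. Depleted cells live on heme carried over from the seed, and that reserve probably runs low before they stop forming colonies. RNA can thus be erratic while counts are highest. It follows that the later slip casts doubt on her harvest, and that genes may land in the wrong set.

She should first reseed at about 2 μg/ml heme, verify that counts hold through 150 minutes, and confirm consistent RNA yields and clear induction across independent cultures. The new measurements should define her sets.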